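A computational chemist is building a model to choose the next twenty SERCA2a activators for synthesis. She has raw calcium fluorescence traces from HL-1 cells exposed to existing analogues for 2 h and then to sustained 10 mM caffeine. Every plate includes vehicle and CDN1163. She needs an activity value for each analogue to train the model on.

Caffeine empties the store, giving height A above baseline, and Na⁺/Ca²⁺ exchange dominates removal. For roughly exponential decay with half-time T, area = A × T / ln 2. Area labels would therefore teach the model to favour slow clearance.

CDN1163 can lengthen T tenfold or more, possibly inflating A too, so it makes a poor 100% standard. The evidence is narrow, so check her control traces.

Train on 100 × A / mean same-plate vehicle A. Measure T from peak to half-height in every well, and withhold markedly slowed doses, provisionally those beyond twice vehicle.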